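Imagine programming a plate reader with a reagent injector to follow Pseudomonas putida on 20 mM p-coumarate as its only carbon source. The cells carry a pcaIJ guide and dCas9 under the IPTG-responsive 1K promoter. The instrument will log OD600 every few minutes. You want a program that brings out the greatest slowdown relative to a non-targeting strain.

Most people would inject IPTG immediately and compare final densities. But these wells eventually catch up with controls, so the information lies in the slope. Over a short interval, OD₂ = OD₁ × exp(μΔt), giving μ = ln(OD₂/OD₁)/Δt. The greatest slowdown is the smallest μ, which immediate induction leaves nearly twice as high as early exponential induction does, for reasons still unsettled. Therefore, trigger injection to 0.25 mM as growth begins, near a reading of 0.05. Allow about seven hours, then compare sliding-window rates with controls at similar density.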